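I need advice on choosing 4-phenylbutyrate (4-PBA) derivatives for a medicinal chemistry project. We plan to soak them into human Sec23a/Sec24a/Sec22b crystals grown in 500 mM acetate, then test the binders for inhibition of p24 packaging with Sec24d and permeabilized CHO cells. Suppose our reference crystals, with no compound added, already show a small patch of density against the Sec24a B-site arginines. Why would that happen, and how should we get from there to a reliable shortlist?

Acetate occupies that site in human Sec24a crystals grown under your conditions. It sits on the arginines that hold the carboxylates of p24-type export signals and 4-PBA, so a crystal with no added compound is not an empty-site reference.

What this means for budding is less certain. Standard buffers contain about 110–160 mM acetate, over ten times a typical 4-PBA dose. That could weaken cargo capture and mask some inhibition, or acetate could bind too weakly to matter. Your density would not settle this, nor would it tell you how Sec24d behaves.

Use chloride at both stages. It works for soaks and budding, although no direct comparison with acetate has established what you gain or lose.

1. Grow the crystals as planned, then transfer them into 10% (w/v) PEG 4000, 600 mM NaCl and 50 mM Tris-HCl pH 7.9 for ligand soaking. Give the reference crystals the same transfer without compound.
2. Look for density covering the rest of each ligand before calling it a binder, since acetate also supplies a carboxylate.
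3. For budding, store coat proteins in 500 mM NaCl.
4. Permeabilize and first wash cells in your usual buffer. Do the final wash and reaction in 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2.
5. Pair each sodium salt with equimolar NaCl, and include no-coat controls.
6. Normalize packaged p24 to syntaxin 5, a B-site-independent cargo with Sec24d. Run 10 mM sodium 4-PBA as a benchmark, which should remove about half the corrected signal.

If you follow up with solution binding assays, run those in 160 mM NaCl. Shortlist the derivatives that both occupy the site after the chloride soak and reduce normalized p24 packaging.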